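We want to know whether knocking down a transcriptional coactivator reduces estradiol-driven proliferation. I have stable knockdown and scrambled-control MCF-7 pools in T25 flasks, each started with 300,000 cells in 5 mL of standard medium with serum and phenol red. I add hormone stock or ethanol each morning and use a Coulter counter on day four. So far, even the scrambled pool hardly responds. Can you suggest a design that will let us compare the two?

Your morning additions renew the hormone but leave behind everything the cells have secreted. Such conditioned medium can suppress the estradiol response in both pools, hiding any knockdown effect. This is more plausible than saturation by serum estrogen, and neither a stronger dose nor a top-up is likely to fix it.

Start each flask with about 50,000 cells in 5 mL. Once they have attached overnight, empty the flask completely and add 5 mL of fresh, warm medium containing 5 µL of 1 µM estradiol, giving 1 nM. Controls receive the same amount of ethanol. Empty and refill every flask daily until counting.

Establish the response in the scrambled pool first, because flask cultures go beyond the mostly short, multiwell evidence for this approach. Compare refilled and unchanged flasks at both densities, counting on days two and four. Look for detachment and confluence, and expect that refilled controls may grow more slowly.

Then run both pools on the chosen schedule. Divide each estradiol count by that pool's ethanol count, and compare these ratios across independent experiments.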